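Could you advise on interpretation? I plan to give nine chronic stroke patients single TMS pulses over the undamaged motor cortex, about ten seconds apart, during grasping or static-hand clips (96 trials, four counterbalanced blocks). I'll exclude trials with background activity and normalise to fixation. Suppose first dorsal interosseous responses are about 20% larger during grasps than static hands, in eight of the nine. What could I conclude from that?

I first wonder whether the pulses themselves could shift excitability, so that grasp and static trials were measured against different baselines. Single pulses ten seconds apart have little cumulative effect, and any drift would have to favour grasp trials by about 20% in nearly everyone. Counterbalancing spreads slow drift across conditions, so I find that implausible. Dividing both conditions by the same fixation value also leaves their ratio unchanged.

Could patients be tensing slightly while watching grasps? That would enlarge responses and would not cancel, but excluding trials with background activity removes the main route, and similar pre-pulse EMG in the retained trials would confirm it.

What else differs? Grasp clips contain movement and may hold attention better. That could contribute to the effect, limiting what I can say about its mechanism without making the difference spurious.

I would conclude that watching grasps, compared with static hands, raises corticospinal excitability from the undamaged hemisphere to this muscle in these patients, consistent with preserved action-observation facilitation. Eight of nine is reasonably persuasive, with a two-sided sign test giving about 0.04. It would not establish grasp specificity, a similar response in the damaged hemisphere, or therapeutic benefit.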